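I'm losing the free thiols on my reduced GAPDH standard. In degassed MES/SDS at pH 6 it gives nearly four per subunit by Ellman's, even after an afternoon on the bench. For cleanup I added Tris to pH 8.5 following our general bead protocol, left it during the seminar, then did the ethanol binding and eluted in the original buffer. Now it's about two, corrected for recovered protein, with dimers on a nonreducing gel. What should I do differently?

Skip the Tris and keep the cleanup at pH 6. Ethanol aggregates protein onto the beads efficiently from MES/SDS at that pH. Your thiols most likely oxidised during the wait at pH 8.5, where much more cysteine is present as reactive thiolate. The dimers support this, and intramolecular disulfides could account for further loss.

1. Rescue the standard with 10 mM DTT for 30 minutes at 37 °C and pH 7.5 to 8, then desalt into degassed MES/SDS, pH 6. Residual DTT will inflate the Ellman's reading.
2. Include 1 mM EDTA to suppress metal-catalysed oxidation.
3. For bead cleanup, add 10 µg of beads per µg of protein directly in MES/SDS, bring to 50% ethanol and mix for 5 to 10 minutes.
4. Wash three times with 80% ethanol, elute in degassed MES/SDS/EDTA and measure thiols and protein promptly.

Try a small aliquot first to check recovery, since individual proteins can differ. If a gel shows much left in the supernatant, raise the ethanol to 80% or use a spin desalting column equilibrated at pH 6.

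To confirm the cause, run the affected material with and without DTT. Dimers that disappear are disulfide linked. If reduction and desalting don't restore nearly four thiols, start with fresh protein, since some cysteine may be irreversibly oxidised. When you next need to pause, do it in the pH 6 buffer, where you know the standard lasts an afternoon.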